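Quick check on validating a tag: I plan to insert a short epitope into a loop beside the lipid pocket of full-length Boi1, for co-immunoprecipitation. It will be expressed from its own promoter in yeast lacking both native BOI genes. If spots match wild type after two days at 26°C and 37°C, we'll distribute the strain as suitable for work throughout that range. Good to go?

Best answer: You'd be certifying a whole range from its two limits. When the upper limit also induces changes that assist a weakened protein, it can be an easier test than a setting below it. Your tag could loosen lipid binding, while heat raises PI(4,5)P2 and might mask the damage. Other people would then do pull-downs with a protein wrongly labelled sound.

I can't say that an insertion will do this, but substitutions near that pocket can stop growth at 35°C while allowing it at 37°C, possibly through the extra lipid. Treat your tag as a designed mutant. From the outset, spot it next to untagged wild type at 26, 30, 35 and 37°C in checked incubators. Repeat any dip, move the tag if the dip persists, and give the new construct the full series too.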